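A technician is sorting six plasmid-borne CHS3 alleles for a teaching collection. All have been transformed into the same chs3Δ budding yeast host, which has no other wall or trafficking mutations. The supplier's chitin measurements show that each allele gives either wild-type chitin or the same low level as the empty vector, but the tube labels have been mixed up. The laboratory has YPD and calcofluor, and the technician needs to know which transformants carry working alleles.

Most people would spot the transformants on YPD with a generous dose of calcofluor and see which ones grow. That is the right approach here.

Such plates mislead when the aim is to detect a modest return of chitin among different trafficking mutants. A partial suppressor can look resistant on YPD at 50 µg/mL, while at 100 µg/mL a mutant can be inhibited without having gained any chitin. That work calls for synthetic complete medium buffered to pH 7.0, with about 50 µg/mL dye. These six alleles, however, share one host and are known to be either fully active or inactive. There is no intermediate level to overlook, and no difference in trafficking mutations to confuse the comparison.

1. Sterilize YPD agar, let it cool, and add Fluorescent Brightener 28 to 100 µg/mL. Pour dye-free plates from the same batch.
2. Grow two or three independent transformants of each plasmid under selection. Include the same host carrying known wild-type CHS3 and carrying empty vector.
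3. Adjust the cultures to equal density, prepare tenfold dilutions, and spot them on both kinds of plate.
4. Incubate at 30°C and score on days two and three.
5. Check the controls first. Everything should grow without dye. With dye, the vector control should grow and the wild-type control should be strongly inhibited. If the two are not clearly separated, check the dye and adjust the dose for this host.
6. Label transformants that resemble the wild-type control as functional and those that resemble the vector control as inactive. Judge the whole spot, because occasional colonies can arise from cells that have lost the plasmid on rich medium.

Repeat any test in which transformants of one plasmid disagree. Otherwise, the YPD result is sufficient to sort the tubes into the two classes.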